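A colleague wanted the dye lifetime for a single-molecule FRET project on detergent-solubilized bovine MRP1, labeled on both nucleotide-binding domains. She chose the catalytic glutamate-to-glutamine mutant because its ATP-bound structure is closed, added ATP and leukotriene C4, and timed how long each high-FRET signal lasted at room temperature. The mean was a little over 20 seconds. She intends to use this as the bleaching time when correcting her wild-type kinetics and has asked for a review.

That number probably reflects reopening more than bleaching. A structure identifies a plentiful state without timing it. Wild type stays closed for roughly 1/k_hydrolysis + 1/k_reopening, whereas the mutant escapes by reversing closure, after 1/k_reverse. If hydrolysis is fast and the opening rates are similar, the mutation adds nothing. Both forms of MRP1 reopen after about 30 seconds, although mutant TmrAB holds for tens of minutes. Counting MRP1's openings as bleaching would make a 100-second dye seem about four times shorter-lived.

She should repeat the measurement as follows.

1. Define the need. Locating a peak takes only enough closed molecules, but her timing approach requires persistence.
2. Set up the mutant, wild type with 1 mM orthovanadate, and untrapped wild type. Give each 5 mM Mg-ATP and 10 µM leukotriene C4. Vanadate belongs with active enzyme because it traps ADP after hydrolysis. It raises MRP1's closed occupancy but leaves some transporters largely open.
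3. Preincubate, checking fresh fields until the high-FRET fraction levels off, and note each sample's occupancy. Ten to twenty minutes is only an untested starting point. Leave all ligands in during imaging.
4. Watch for longer than the untrapped dwell. Frames of 300 ms at reduced laser power can give around 100 seconds of dye survival, though brief openings may be missed. Verifying five minutes takes still less exposure.
5. Count and report molecules that never close in long recordings, then exclude them from kinetics. They can be a large minority.
6. Obtain k_bleach from irreversible signal loss, scoring reversible FRET drops as openings. For dwells ending either way, use 1/τ_closed = 1/τ_observed − k_bleach.
7. Adopt a trap only if it clearly outlasts untrapped wild type. For half the molecules to stay closed for five minutes, τ_closed must exceed about 430 seconds. If neither qualifies, estimate bleaching from closed segments, censoring at opening: divide bleaching events while closed by total closed time.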